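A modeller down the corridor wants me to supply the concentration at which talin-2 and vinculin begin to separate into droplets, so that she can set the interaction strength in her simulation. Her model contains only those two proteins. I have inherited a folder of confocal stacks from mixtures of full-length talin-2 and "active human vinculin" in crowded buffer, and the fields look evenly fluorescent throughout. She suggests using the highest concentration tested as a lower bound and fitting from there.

Images like these show droplets when vinculin engages talin dimers and links them into a network. Both proteins start out autoinhibited, so an even field may simply mean that vinculin stayed shut. If I pass on that bound, she could mistake a closed protein for a weak interaction between open ones.

I need to settle what "active" means first.

1. I will read the plasmid sequence. If it has only N773A/E775A, just one of the two head–tail contacts is weakened, and I expect blank images. D1 would be blank too, probably for lack of bridging.
2. In either case, I will make full-length vinculin with N773A, E775A, K944Q, R945Q and K1061Q, adding a C-terminal SNAP–His tag for purification and labelling. Opening both contacts is the decisive change, and it comes before any extra crowder.
3. I will verify that the talin-2 still has its dimerisation domain.
4. I will premix the proteins and dilute them into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), plus oxygen scavenger. I must count stock salt, or it will rise with protein concentration and distort the threshold.
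5. I will try 1 to 6 µM of each protein, take stacks after an hour at room temperature, and plot total droplet volume. I will extend the range until I bracket the onset.
6. I will check that the objects are round, fuse and recover from bleaching at matched ages. Wild-type vinculin and the fivefold mutant with A50I should give none, while talin lacking its dimerisation domain should give far fewer.

She will get the onset interval together with the exact construct and buffer. I will explain that it describes opened vinculin with initially closed talin-2, and that the need to break both contacts may differ in other buffers or in cells.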